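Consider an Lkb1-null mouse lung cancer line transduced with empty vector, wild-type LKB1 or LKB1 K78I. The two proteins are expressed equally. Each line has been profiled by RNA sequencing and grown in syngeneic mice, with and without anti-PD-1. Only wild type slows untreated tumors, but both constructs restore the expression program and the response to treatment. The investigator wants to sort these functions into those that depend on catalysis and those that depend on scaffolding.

Add a D194A line at matched protein levels before assigning anything to scaffolding. Although often called kinase-dead, K78I reportedly keeps roughly 10% of normal activity. That can be enough for transcription and anti-PD-1 sensitivity, yet too little to restrain growth. D194A lacks the magnesium-binding aspartate, is inactive, and resembles the knockout transcriptionally.

Compare phospho-SIK or phospho-AMPK across all four lines. Dilute wild-type lysate into knockout lysate to confirm that the blot detects less than 10% of normal signal. Then score each phenotype as (mutant − empty vector)/(wild type − empty vector), using log expression for genes that wild type clearly changes. Responses can saturate, so this fraction does not measure enzyme activity.

If K78I rescues and D194A fails, low activity probably suffices. Failure of both suggests that more is needed, while rescue by both supports kinase independence. Confirm that any failing mutant localizes and binds its partners normally.

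The low-activity explanation is less directly supported for immunotherapy than for transcription, so include D194A in the treatment arms.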